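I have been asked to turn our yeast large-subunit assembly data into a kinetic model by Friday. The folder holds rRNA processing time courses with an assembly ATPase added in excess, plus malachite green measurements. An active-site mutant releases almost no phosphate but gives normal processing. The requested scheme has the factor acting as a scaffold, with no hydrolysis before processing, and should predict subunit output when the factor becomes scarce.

Before deleting hydrolysis, I need to know whether this mutant fires once. With excess factor, each molecule could split one ATP, retain the products and finish its particle, leaving malachite green nearly blank. RIOK1 D324A seems to get stuck that way, holding ADP and phospho-aspartate. When factor is scarce, a reusable scaffold would keep working while a trapped enzyme would run out, so my prediction depends on this.

I will request a single-turnover reaction on particles with alpha-labelled ATP, denatured to recover bound ADP, alongside a particles-only blank. I also need unprocessed particles incubated with each protein for an hour in buffer, 1 mM ATP or 1 mM AMP-PNP. If the analogue raises mature/(mature + precursor) above buffer, I can provisionally put processing after binding. If it fails, the order stays unresolved. Factor retained per core protein will tell me about recycling.

Meanwhile, I will keep binding, cleavage and release as separate transitions. All I can assume today is that processing appears not to need repeated turnover.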